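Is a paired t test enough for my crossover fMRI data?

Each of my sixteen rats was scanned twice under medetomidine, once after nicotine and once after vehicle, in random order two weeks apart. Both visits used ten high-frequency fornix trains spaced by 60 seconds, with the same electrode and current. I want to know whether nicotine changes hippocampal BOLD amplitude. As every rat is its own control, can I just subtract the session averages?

Best answer: Pairing won't cancel something that changes between visits. In around half of sessions, the opening hippocampal response stays high, suggesting afterdischarges, and late hippocampal responses are larger too. Rats can switch, so your subtraction may measure that switch. Score every scan's first response as sustained or short while blinded, then average trains 5–10. Estimate nicotine's effect within each state using amplitude ~ treatment × state, adding visit and a random intercept for rat. Give the state counts and ordinary paired result as well, because within-state estimates can be biased if nicotine causes switching.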